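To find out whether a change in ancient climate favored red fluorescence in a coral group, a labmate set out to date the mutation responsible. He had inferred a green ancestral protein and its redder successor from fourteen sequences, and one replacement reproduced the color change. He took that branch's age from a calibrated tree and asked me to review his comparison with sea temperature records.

Establish where the replacement arose before giving it an age. With fourteen sequences, several recent gains can masquerade as one old event, and the mutant would redden either way. Add all available homologs, especially early-diverging members of each lineage and close outgroups, then rebuild the tree and ancestors. Count the residue's origins, check that its placement steadies as sequences are added, and retest the branch's revised candidates. The color shift could prove ancient while this mutation proves much younger, in which case he has matched it to the wrong climate.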